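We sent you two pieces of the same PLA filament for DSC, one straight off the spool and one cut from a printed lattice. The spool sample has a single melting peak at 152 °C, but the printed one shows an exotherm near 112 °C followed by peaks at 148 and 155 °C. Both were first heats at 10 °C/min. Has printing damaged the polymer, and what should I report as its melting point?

Nothing here suggests damage. Printing cools PLA too quickly for much crystallisation, so it crystallises during the scan, giving the 112 °C exotherm. The less perfect crystals melt near 148 °C, reorganise and melt again at 155 °C. The spool sample was evidently more crystalline to begin with.

Report 152 °C as the melting peak of the filament as supplied. For the lattice, report both peaks, 148 and 155 °C, with cold crystallisation at 112 °C, stating first heat at 10 °C/min.

For a direct comparison, ask for second heats after three minutes at 190 °C and cooling at 10 °C/min. With the thermal history erased, the curves should nearly coincide. DSC can miss modest chain shortening, so use GPC if molecular weight matters.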